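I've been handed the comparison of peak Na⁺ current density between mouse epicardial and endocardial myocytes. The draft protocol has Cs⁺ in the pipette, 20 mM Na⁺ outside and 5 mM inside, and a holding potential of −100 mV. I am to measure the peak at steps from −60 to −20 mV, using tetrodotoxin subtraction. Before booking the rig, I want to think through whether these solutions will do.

Cs⁺ can pass outward through cardiac Na⁺ channels, and that current would stay in my subtracted traces. When does it matter? It matters in a Na⁺-free bath, where the inward signal is a tiny Ca²⁺ current that the efflux can overwhelm. If that were my job, I would fill the pipettes with N-methyl-D-glucamine.

But my bath has 20 mM Na⁺. With 5 mM inside, the Na⁺ equilibrium potential is about +35 mV, and my most positive step is −20 mV. I will be measuring a large Na⁺ current well below reversal, where influx dwarfs any Cs⁺ going the other way. I also want the K⁺ current suppression that Cs⁺ provides.

My effort belongs in the ordinary business of clamping a big, fast current. I'll use low-resistance electrodes, compensate series resistance, and reject cells with poor voltage control. Both layers will get the same solutions, temperature and waiting time after break-in, and I'll normalize each peak to capacitance.

I'm keeping the Cs⁺ internal and booking the rig.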